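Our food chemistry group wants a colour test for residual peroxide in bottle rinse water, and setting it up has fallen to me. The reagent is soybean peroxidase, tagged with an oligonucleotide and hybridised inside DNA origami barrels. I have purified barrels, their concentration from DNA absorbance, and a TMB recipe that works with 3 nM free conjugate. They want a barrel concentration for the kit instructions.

Ordinarily I'd substitute mole for mole, but that treats every barrel as one fully active enzyme. With HRP, open tubes can fall fivefold short with oPD and further with TMB, whereas well-loaded closed cages can boost turnover nearly tenfold under different conditions. That disagreement is unexplained, and soybean peroxidase may differ again, so I must measure.

I'll run 0.3–120 nM barrels beside the free recipe supplemented with non-capturing barrels, matching buffer, TMB and solvent. Using blank-subtracted initial rates, r is activity per barrel over activity per conjugate. The instructions will specify 3/r nM.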